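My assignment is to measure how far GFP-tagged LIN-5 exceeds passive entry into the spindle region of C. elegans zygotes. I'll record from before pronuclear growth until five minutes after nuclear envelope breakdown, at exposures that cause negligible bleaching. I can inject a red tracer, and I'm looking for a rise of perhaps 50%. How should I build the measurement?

Fading is the usual worry in a long recording, but these exposures take care of it. More important is that one added material will define zero effect. If it already has some of the effect, I'll see only the remainder. Fungal strains with a repressible gene can be partly defective before any repressor is added, so using them as "normal" understates the gene's role.

My tracer could be just as poor a normal. Were it to rise 50% too, LIN-5 would appear entirely passive.

Dextran, the customary choice, does accumulate here after breakdown, and resizing it is unlikely to help. Polyethylene glycol (PEG) doesn't, though the difference is unexplained and sparsely documented. I'll start with nonreactive rhodamine-PEG of 20–40 kDa, injected into the gonad at least three hours beforehand. If it stays out of pronuclei and later settles at cytoplasmic brightness, I'll normalise both channels to their early embryo intensities and divide LIN-5 by PEG at the plateau.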